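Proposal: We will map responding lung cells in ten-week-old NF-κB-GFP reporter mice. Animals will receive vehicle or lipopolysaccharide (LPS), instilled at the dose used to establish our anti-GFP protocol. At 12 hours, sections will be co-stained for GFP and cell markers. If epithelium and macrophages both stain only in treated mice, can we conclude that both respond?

Review: Letting one stain decide who responds gave me pause, since a method set up on large signals can report small ones as absent. Carbon nanoparticles, for example, can inflame these lungs without detectable GFP, probably because activation is too slight, and responders must then be found by qPCR of purified cells.

That trap needs a stimulus milder than the one that validated the stain. Yours is the same agent at the same dose, and LPS stains both populations strongly. With vehicle sections controlling for background, the result you describe would show reporter activation in both cell types. Proceed with the staining as written.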